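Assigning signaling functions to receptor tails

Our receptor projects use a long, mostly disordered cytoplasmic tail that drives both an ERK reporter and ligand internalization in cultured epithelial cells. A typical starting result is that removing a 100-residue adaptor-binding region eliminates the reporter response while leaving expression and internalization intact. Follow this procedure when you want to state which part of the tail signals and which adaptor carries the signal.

1. Enter the result as "mutant does not signal." An extensive deletion can put a surviving neighbor out of action or alter localization. Repeats, blots and preserved internalization do not settle where signaling resides.

2. Prepare a nested set of tail fragments, trimmed from either end, on the same receptor body and from the same isoform. Identify the minimal signaling fragment. One that works without the adaptor-binding region proves that region nonessential.

3. Divide the deleted region and the sequence on each side into contiguous tiles of 10 to 25 residues, and delete each from the full receptor. Subdivide tiles that matter. Never omit the sides, since they can expose a mistaken assignment.

4. Compute retained activity as (mutant − empty vector)/(wild type − empty vector) from a single run, which corrects for background and scale. Consult replicate spread before calling anything dead. Compare fragment potency only with tagged constructs, because trimming can remove the antibody epitope.

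5. Interpret tiles and fragments jointly. An essential internal tile strengthens the original assignment. When only a flanking tile is essential and a fragment carrying it signals alone, reassign the function. When none is essential, examine more fragments for redundant elements, spacing effects or folding problems.

6. Fill every essential tile with length-matched scrambled or unrelated sequence, because simply shortening a tail or linker can stop signaling. Failure of all tiles across a linker only hints at this. Report a probable spacer if filler works, and a probable sequence requirement if it fails. Reach separate verdicts for signaling and internalization, which may use one segment differently.

7. Choose candidate adaptors last, by matching their binding sites to the map. Break different contacts with several small mutations and, where possible, verify lost binding in these cells. Continued signaling weighs against that adaptor without identifying another.

8. Sign off when the essential segment lies inside the minimal fragment and filler tests are complete. Include normally unresponsive cells, because truncation can change specificity. If a segment forms a compact fold, switch to surface substitutions to preserve its structure.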